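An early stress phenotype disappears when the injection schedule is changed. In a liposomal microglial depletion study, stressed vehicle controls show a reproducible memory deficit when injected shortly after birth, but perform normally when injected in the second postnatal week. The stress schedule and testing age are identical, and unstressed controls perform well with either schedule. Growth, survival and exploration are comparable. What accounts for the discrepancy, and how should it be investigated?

My best bet is that the early injection acts as a second hit, so the deficit requires both stress and neonatal treatment. Microglia engulf even empty liposomes, which can alter them in newborns, though a link to memory is uncertain. Anesthesia, needle injury and separation from the dam could also contribute. Less likely, the later injection is protective, perhaps by stimulating maternal care, or the schedules are confounded with litter or cohort.

First check whether the deficit holds across litters and whether anesthesia or liposome lots differed. Then run stressed and unstressed litters concurrently, assigning littermates to no injection, or to saline or empty liposomes at each age, with matched anesthesia and litter as a random effect. Compare microglia 24 hours after injection, including the percentage of unbranched cells.

If uninjected stressed animals perform normally, the early treatment contributes. A deficit only with liposomes implicates the vehicle, while one shared with saline implicates the procedure, which an anesthesia-only group can narrow down. Clodronate could then be preventing a deficit that the treatment helped create. If uninjected stressed animals are impaired, the late injection is protective. Either way, consider depletion with a CSF1R inhibitor to avoid liposomes and intracranial injection.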